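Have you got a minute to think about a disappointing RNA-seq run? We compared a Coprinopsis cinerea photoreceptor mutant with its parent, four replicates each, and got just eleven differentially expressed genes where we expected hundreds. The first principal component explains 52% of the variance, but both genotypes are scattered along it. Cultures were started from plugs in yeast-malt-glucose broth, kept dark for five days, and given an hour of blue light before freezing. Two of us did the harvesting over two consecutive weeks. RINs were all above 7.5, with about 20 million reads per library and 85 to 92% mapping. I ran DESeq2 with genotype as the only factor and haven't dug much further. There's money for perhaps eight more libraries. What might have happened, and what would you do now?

I suspect a batch effect from week or harvester is masking the genotype difference. Hold off on new libraries.

1. Color the PCA by week, harvester and extraction batch. If one fits, add it to the design, for example ~ week + genotype. Otherwise, try svaseq with one surrogate variable.

2. Check the mutation in each library's reads, since swaps erase differences.

3. Examine known light-induced genes in the parent. Erratic expression suggests stray light or uneven timing. If PC1 instead reflects starvation or fruiting genes, suspect uneven nutrient depletion or culture maturity. In that case, harvest any repeats earlier and match them by the amino acids and glucose left in the broth, since even growing cultures may have run short.

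If adjustment works, spend the money on four dark controls per genotype, provided you have matching frozen tissue. If it fails, confirm light induction by qPCR, then sequence four fresh illuminated cultures per genotype, harvested by one person in one session under red light.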